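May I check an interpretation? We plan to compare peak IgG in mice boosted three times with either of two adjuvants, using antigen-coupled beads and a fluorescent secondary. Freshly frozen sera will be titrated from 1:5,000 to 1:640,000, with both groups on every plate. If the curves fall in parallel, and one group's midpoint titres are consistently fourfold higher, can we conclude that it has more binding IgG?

Plate variation would be most people's concern, but both groups share each plate. The subtler question is whether unpurified samples bring something that interferes with their own measurement. Around 1:20, serum complement can reduce bead signals two- to tenfold and conceal weak responses. That finding isn't universal, so people working there should check with aliquots heated at 56°C for 30 minutes, as scarce IgM may not be recovered by dilution.

Complement has to be concentrated enough to act, however. Your series starts at 1:5,000, far beyond the 1:80 to 1:160 at which abundant IgG can already recover. So yes, that result would support roughly fourfold higher binding titres. Titrate the sera as planned, fit a curve for each mouse, and compare the log midpoint titres between groups, reporting the ratio with its confidence interval.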